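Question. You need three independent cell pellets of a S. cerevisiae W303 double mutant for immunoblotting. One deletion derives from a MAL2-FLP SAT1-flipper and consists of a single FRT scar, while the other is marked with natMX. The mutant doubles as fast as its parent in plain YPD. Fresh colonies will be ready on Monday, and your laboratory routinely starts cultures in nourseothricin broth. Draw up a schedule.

Model answer. Double mutants often need extra time, but this one's doubling rate says otherwise. The other scheduling risk would be dependence on a switch staying off, because residual activity can have cumulative effects during growth. With an integrated flipper, the MAL2 promoter leaks on glucose, and cells grow poorly in nourseothricin broth, probably because they keep excising their marker. Such strains need time for expansion on selective agar.

This requires the cassette to be present. A lone scar means that it has gone, taking its promoter and recombinase gene along. Resistance now comes from natMX, a stable marker routinely selected in liquid.

The normal timetable therefore stands. On Monday evening, pick three separate colonies into YPD with the customary 100 µg/mL nourseothricin and shake at 30 °C. On Tuesday morning, dilute each to an OD600 of about 0.2. Harvest all three at the same mid-log density later that day.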